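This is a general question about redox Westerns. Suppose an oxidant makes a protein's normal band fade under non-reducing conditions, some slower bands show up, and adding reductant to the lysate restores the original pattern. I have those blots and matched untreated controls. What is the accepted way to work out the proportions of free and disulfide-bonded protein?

Accepted answer: You need another experiment, because the faded band may still hold most of your protein, unrecognizable to the antibody until reduced. Reducing in the tube pools that material with subunits from complexes.

A diagonal gel keeps them apart. Electrophorese thiol-blocked lysate unreduced, treat the excised lane with DTT (start at 500 mM, 65 °C, 15 minutes), then run it at right angles into a reducing gel and immunoblot. Divide the off-diagonal signal at monomer height by all signal at that height, avoiding saturation. This approximates the disulfide-bonded share.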